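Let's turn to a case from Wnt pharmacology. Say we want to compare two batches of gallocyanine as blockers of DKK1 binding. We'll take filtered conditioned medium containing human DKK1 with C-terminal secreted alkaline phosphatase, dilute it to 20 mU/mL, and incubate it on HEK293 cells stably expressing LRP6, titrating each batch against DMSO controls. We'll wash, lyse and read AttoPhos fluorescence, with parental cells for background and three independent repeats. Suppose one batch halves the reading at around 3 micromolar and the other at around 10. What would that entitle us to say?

Let's begin with the ligand. Alkaline phosphatase is bulky, and it sits beside DKK1's C-terminal receptor-binding domain, so it could get in the way. But such fusions generally retain binding, and a clear signal above parental cells would show that this one does. Any modest change in affinity applies to both batches, so it cannot readily explain their difference.

Next, this kind of assay works best with compounds that leave the reporter alone, whereas gallocyanine is a coloured dye that could absorb AttoPhos emission or inhibit the enzyme. We wash before lysis, though, which removes most free compound. Even 10 micromolar dye would give an absorbance of only roughly 0.1 or less over a few millimetres, while halving the signal needs about 0.3 or more. Enzyme inhibition would have to survive washing or be very potent, and dye-induced cell loss is unlikely to be large in a short binding incubation. Adding each batch at carryover levels to control lysate would check the readout cheaply.

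We also normally assume that weighed powder is pure, dissolved compound. That is less secure for a material sold as a stain, where dye content, salt form and solubility can vary. To account for the whole gap, the weaker batch would need to deliver about a third as much active material. That is plausible, but it would be an explanation of a real batch difference, which is what we set out to measure.

Provided the repeat curves clearly separate, we can say that both batches reduce DKK1 binding to LRP6-expressing cells, and that the first is about three times as potent by nominal concentration under these conditions. The values of 3 and 10 micromolar are assay IC50s, which do not establish binding constants or restored Wnt signalling. To learn why the batches differ, we would compare their dissolved dye content and impurities by absorbance and LC-MS.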